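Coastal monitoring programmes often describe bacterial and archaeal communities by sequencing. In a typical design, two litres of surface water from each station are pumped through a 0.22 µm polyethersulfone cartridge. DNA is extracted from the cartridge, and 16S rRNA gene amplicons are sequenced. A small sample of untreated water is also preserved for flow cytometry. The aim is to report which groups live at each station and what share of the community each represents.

Save the water leaving the cartridge and collect its cells on a 0.1 µm filter. This outflow commonly carries about a tenth of the prokaryotes, and they are a biased selection. They are smaller than average and enriched in Pelagibacterales, small Actinobacteriota and Marine Group II archaea. Sequencing the cartridge alone therefore tends to understate these groups.

The full procedure has five steps.

1. Catch the outflow in a clean vessel, reserve a little for counting, and pass the rest through the finer filter. Record the volumes filtered.

2. Count untreated water and outflow with a cytometer threshold that includes cells of low nucleic acid content. Calculate the passage fraction, f, as outflow count divided by untreated count. The outflow must not serve as a blank, since subtracting it removes real cells.

3. Extract and sequence the two filters separately by the same protocol. Include an unused filter as an extraction control, because the fine fraction yields little DNA.

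4. Compare the profiles, weighting them by their share of cells. A group's approximate overall share is (1 − f) × R + f × P, where R and P are its proportions in the retained and passing fractions. If f were 0.12, a group forming 20% of the first and 60% of the second would form about 25% overall. Read proportions only approximate cell proportions, and some bacteria pass even 0.1 µm.

5. Report the membrane material, the volume and f, and repeat the counts for each water sample. Passage cannot be reliably predicted from abundance or environmental conditions.

Where no counts exist, assume that polyethersulfone missed about 12% of cells, with a range of 9-15%. This is a starting estimate from limited coastal evidence, and other materials or habitats need their own check. Most abundant taxa occur in both fractions, so a cartridge-only survey is more dependable for its list of taxa than for their relative abundances.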